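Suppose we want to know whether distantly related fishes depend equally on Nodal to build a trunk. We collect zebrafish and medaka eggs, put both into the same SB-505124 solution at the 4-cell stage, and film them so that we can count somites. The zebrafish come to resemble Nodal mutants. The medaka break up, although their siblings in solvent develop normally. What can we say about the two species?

A quick verdict that medaka need Nodal more would mistake destruction for a patterning defect. For unknown reasons, medaka disintegrate when this compound arrives before the blastula stage, so zebrafish timing cannot be borrowed. Repeat the medaka arm, starting at stages 10–11, before gastrulation, with continuous exposure to just 7.5 µM. Now you should have whole embryos to compare, lacking somites, with severe neural defects and often a single eye. Evidence for this window is limited, so tally survival and malformations separately against solvent controls to verify it in your fish.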